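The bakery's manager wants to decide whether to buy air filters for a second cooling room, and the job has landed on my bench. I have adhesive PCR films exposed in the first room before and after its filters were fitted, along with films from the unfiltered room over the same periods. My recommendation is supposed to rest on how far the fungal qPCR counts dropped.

My comparison is worthless unless trapped DNA reaches the assay. If I lifted the spores with acetone or ethanol and extracted the evaporated liquid, every sample could read zero, hiding any benefit from filtration.

So I will bead-beat loosely folded 3 × 1 cm pieces of the actual film in 800 µL of lysis buffer, then purify with PowerSoil Pro. That should recover about what free spores would give. First I will spike a spare piece to verify this and see that its adhesive comes through without clumping.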